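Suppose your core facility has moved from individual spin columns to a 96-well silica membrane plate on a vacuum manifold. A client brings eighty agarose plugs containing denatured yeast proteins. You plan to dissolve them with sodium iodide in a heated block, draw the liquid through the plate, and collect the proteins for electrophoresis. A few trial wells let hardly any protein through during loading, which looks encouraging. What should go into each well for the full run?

Put about 1% fresh DTT in with every plug before the block heats up. Those trial wells suggest capture, but they tell you nothing about release. Whether you use vacuum or a centrifuge, protein melted without a thiol tends to stay on silica, possibly through oxidative crosslinking, and reducing it only at elution is too late. Bind at 5 M NaI and 1 M NaCl, just below pH 5 to help small proteins slightly. Rinse with absolute ethanol and elute with buffered 0.1% SDS. Plates may differ, so check eluates from known loads first.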